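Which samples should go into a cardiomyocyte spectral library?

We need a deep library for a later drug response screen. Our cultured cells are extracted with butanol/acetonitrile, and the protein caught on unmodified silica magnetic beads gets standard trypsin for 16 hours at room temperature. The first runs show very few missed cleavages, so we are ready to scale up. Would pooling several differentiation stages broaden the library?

Your protein is solvent-aggregated on silica and then digested without heat, which can limit the library whatever you pool. Few missed cleavages offer no reassurance: they reflect only released peptides, and can look best where protein counts are worst. Switch to heat-stable rapid trypsin in rapid digestion buffer, at 1:25 enzyme:protein, shaken for an hour at 60 °C. Expect around a quarter more proteins. This is not widely validated, so confirm it by identifications and sequence coverage in about four matched replicates per digest, then pool your stages.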